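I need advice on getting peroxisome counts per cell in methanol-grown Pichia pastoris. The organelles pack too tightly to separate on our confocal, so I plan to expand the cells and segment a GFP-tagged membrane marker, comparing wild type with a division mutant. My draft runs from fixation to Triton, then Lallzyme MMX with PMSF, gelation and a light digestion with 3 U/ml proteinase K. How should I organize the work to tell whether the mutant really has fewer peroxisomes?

Your counts depend first on even expansion, so remove PMSF from the draft. In fission yeast given that little proteinase K, PMSF during Lallzyme treatment leaves some cells unexpanded, some distorted and others enlarged only two- to threefold instead of fivefold. Should Pichia respond similarly, neighbouring peroxisomes would merge in the images and mimic a division defect.

1. **Fix one methanol-grown batch of each strain.** Divide these for all the comparisons, since the fission yeast doses are only a starting point.

2. **Calibrate proteinase K.** Use tyrosine release from casein, as the true activity of even fresh enzyme can be a third below the label.

3. **Drop the first Triton step.** For one mScarlet-I fusion in fission yeast, doing so spares about a third of the signal without harming expansion. Measure what your own marker retains.

4. **Remove walls with uninhibited Lallzyme.** Allow two hours at 30°C. The working dose could be 10 or 100 mg/ml, so test both with your lot.

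5. **Tune the two digestions together.** After gelation, give each wall condition 3 U/ml proteinase K or a higher dose, with 0.2% Triton, for 30 minutes at 37°C. Compare cell dimensions, shape and brightness. Repeat the titration if the wall enzyme or lot changes, and include a solvent control if you ever test an inhibitor.

6. **Optimize glutathione last.** Add it fresh at 0.05% during gelation, expecting a limited gain that varies between preparations. Higher amounts weaken the gel without improving signal, and 0.4% keeps it from setting.

7. **Count in three dimensions.** Confirm that both strains expand equally, then segment whole cells from independent cultures with identical settings, blind to genotype.

Choose the brightest preparation that expands both strains uniformly, and use that one for every culture in the mutant comparison.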